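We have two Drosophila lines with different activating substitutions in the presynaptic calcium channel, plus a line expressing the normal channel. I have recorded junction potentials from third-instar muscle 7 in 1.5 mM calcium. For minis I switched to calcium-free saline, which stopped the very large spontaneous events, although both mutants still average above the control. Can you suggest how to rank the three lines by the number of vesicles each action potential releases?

When about 80% of stimuli release nothing, Poisson statistics predict that about 90% of the remaining responses are single vesicles. Spontaneous events offer no such assurance. In lines like yours they can stay inflated without calcium, probably because vesicles fuse together, and unequal inflation could scramble your ranking.

Find that failure rate for each line individually. Begin around 0.14 mM calcium without tetrodotoxin, and expect that mutants may need 0.1 mM or less. Give several hundred strong nerve stimuli, aiming for 100 correctly timed responses. Plot their amplitudes and read q from the middle of the lowest peak beyond the failures.

Rank the lines by V/[q(1 − V/D)], where V is your mean response at 1.5 mM and D is reversal potential minus resting potential. Make sure resting potential and input resistance are similar in both salines.

Drop calcium once more to verify that the peak holds still. Support for multivesicular minis is indirect, and a normal peak has been shown in only one mutant genotype. If yours stays above control minis, its quanta may really be larger.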